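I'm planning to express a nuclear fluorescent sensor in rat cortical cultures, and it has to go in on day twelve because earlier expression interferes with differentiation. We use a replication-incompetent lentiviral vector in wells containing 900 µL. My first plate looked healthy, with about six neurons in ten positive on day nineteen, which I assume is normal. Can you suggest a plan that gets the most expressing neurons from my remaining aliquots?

Some of those negative neurons are probably transducible but out of reach. By day twelve they are surrounded by hyaluronan-rich material that can exclude vector, so repeating your protocol would miss them again. The most useful change is to include hyaluronidase.

On transduction day, make a 90 U/mL solution of the bovine testicular enzyme in complete medium and warm it. Draw each well down to 600 µL minus the vector volume, add 300 µL of solution, and follow with your existing vector dose. You need no pretreatment or wash. Wait at least two full days before returning to twice-weekly, one-third medium changes.

That gives 30 U/mL, which should be your ceiling. Ten times as much kills most cells.

Because this rests on little replication, run 0 and 10 U/mL alongside it first. Check death with propidium iodide and Hoechst on days fifteen and nineteen, and score the sensor in NeuN-positive cells on day nineteen. Digestion may alter neurites or signalling, so lower or drop the enzyme if sensor responses change. Then use one condition throughout.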